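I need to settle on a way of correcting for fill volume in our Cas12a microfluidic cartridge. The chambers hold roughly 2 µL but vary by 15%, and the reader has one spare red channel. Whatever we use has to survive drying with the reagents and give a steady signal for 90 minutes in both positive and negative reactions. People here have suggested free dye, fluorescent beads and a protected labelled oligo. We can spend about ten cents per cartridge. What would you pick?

I'd pick a free, water-soluble red dye such as Alexa Fluor 647 carboxylate, starting at 100 nM and dried with about 5% trehalose. Cas12a can't cut it, and it costs well under a cent per chamber. Beads can settle or clump, and a protected oligo adds cost and cleavage risk. LbCas12a can cut even fully 2′-O-methyl or phosphorothioate strands, though this varies between labs, so test any oligo with activated enzyme. If the dye sticks to your plastic, use a dextran conjugate.

Drying fixes the amount of dye, so it reveals volume through dilution only if you read a fixed area at constant depth. If depth varies or you collect light from the whole chamber, put the dye in the sample buffer instead.

Check known volumes for 90 minutes with and without target. Avoid TCEP, which quenches this dye, and store cartridges in foil with desiccant.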